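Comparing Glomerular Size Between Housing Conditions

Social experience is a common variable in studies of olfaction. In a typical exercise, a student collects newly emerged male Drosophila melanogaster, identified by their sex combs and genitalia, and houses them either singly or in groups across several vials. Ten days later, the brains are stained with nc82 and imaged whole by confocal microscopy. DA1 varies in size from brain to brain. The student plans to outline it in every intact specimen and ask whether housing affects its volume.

The choice of structure depends on what is unknown. When brains come from an unsorted population and their sex has to be read from the stain, DA1 alone is a mediocre guide, because male and female sizes overlap. One then looks first at the arch, ring and lateral junction of the protocerebrum, which are conspicuously larger in males.

In this exercise, every animal was identified as male before it entered a vial. There is no sex to recover, and a small DA1 gives no reason to relabel or exclude a specimen. Measuring the glomerulus directly is the right way to answer the question.

Code the stacks so that housing is hidden, and trace DA1 using the same boundary criteria throughout. Obtain its volume by summing the traced areas and multiplying by the slice spacing. Average the left and right sides to give one value per fly. Then compare the housing conditions, accounting for flies that shared a vial, and report the estimated difference and its uncertainty.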